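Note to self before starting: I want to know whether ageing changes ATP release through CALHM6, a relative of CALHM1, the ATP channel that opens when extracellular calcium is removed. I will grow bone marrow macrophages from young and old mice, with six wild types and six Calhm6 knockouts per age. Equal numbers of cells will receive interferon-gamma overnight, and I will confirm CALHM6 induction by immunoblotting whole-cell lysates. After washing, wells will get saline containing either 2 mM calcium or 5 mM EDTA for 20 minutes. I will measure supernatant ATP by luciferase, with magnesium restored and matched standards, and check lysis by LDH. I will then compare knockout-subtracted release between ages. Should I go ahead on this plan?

The comparison depends on calcium removal opening CALHM6 at the macrophage surface. That expectation is borrowed from CALHM1, and the planned immunoblot establishes only that the protein exists somewhere in the cell.

Several other problems are already covered. Restored magnesium and matched standards address inhibition of luciferase by EDTA, while LDH reports lysis. Chelation can open connexin hemichannels and slow ATP breakdown by ectonucleotidases, but both effects should also occur in knockouts. They add background and noise without necessarily biasing the subtraction.

Suppose, however, that induced CALHM6 sits mainly on internal membranes. Background knowledge of this protein makes that plausible: in macrophages it can reside in an intracellular compartment and is associated with recruitment to contacts with natural killer cells. Interferon-gamma alone might supply the protein without the signal that delivers it to the surface. External EDTA would then have little channel to act on. Nor does family resemblance guarantee that any surface CALHM6 shares the gating of CALHM1.

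Under that account, every planned check could pass. The blot would show induction, LDH would stay low, and EDTA would release ATP through other routes. The knockout-subtracted values would nevertheless scatter around zero at both ages, inviting the false conclusion that ageing leaves CALHM6 function unchanged. A small surface pool could still give a useful signal, so failure is not certain, but the plan needs both delivery and gating to cooperate. An uninformative result seems more likely than not, and old knockouts are slow to replace.

The full comparison should wait. First run the exact protocol on macrophages from about three young mice of each genotype, with surface biotinylation of parallel wells to locate CALHM6. Proceed with the ageing cohort only if EDTA evokes reproducibly more ATP from wild types than from knockouts without extra lysis. Otherwise, use the surface result to decide whether delivery or the opening stimulus needs changing, and leave the old animals untouched until the assay demonstrably reports CALHM6.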